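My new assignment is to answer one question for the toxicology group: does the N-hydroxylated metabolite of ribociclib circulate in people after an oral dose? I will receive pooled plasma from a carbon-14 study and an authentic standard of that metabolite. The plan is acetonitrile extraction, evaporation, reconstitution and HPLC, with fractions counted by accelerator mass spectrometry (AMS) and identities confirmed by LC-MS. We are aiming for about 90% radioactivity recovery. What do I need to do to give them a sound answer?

Ribociclib and a dried-down plasma extract make me pause. This drug has an unstable hydroxylated metabolite that can be missing from the radioprofile at about 90% recovery, even though LC-MS finds it in fresh plasma. It most likely disappears somewhere during processing. If I were compiling every circulating metabolite, or interpreting the absence of that one, I would compare short and full preparations and look in freshly thawed aliquots.

But toxicology is asking about the N-hydroxylated metabolite. That is a different compound, and it remains prominent after this very extraction, evaporation and reconstitution. Whatever happens to the unstable one, the peak I need is still there to be identified. The ordinary radioprofile can answer the question.

So the work is routine.

1. I will count a portion of the pool before extraction and a portion of the reconstituted extract, and calculate recovery from the total radioactivity in each.

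2. I will process predose or blank plasma alongside it to establish the carbon-14 background.

3. I will run the authentic standard under the same HPLC conditions to locate the metabolite, then inject the extract and collect fractions narrow enough to separate it from its neighbors.

4. I will count the fractions by AMS, subtract background, and check how much of the injected radioactivity came off the column.

5. I will confirm the peak by LC-MS, matching retention time and fragmentation to the standard. Mass alone would be insufficient, since other metabolites with one added oxygen have the same mass.

6. I will report the identification with the recovery figures, and word the conclusion around this one compound.

A radioactive peak above background that matches the standard establishes that the metabolite circulates. A comparison of preparations or a separate fresh-plasma assay would add nothing to that answer. I will go ahead with the standard procedure as planned.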